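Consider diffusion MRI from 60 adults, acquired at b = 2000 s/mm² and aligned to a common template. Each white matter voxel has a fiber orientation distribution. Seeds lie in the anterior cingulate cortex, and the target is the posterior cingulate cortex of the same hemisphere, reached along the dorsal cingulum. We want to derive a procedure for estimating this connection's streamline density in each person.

Most people would first run probabilistic, anatomically constrained tracking on the distributions as they stand. The origin of the signal shows why that is right here.

Water diffuses most freely along axons, and a voxel's signal is approximately the sum of contributions from its fiber populations. The reconstructed amplitude F(v,d) therefore tends to be greatest in the direction d of the largest bundle in voxel v. A tracker picks each step with probability roughly proportional to F, within its curvature limit. Over many steps, it favors paths that follow large lobes.

This penalizes a weak pathway crossing a strong one, as when cingulate fibers head laterally toward the insula through anterior–posterior bundles. In that case, dividing amplitudes by their across-subject standard deviation can help.

Our route, however, is the cingulum itself, which supplies the dominant lobe. The tracker's preference already agrees with the anatomy. We therefore leave F unchanged, seed everyone identically, retain streamlines that reach the posterior cingulate, and divide their number by the number launched. Finally, we inspect their course above the corpus callosum.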